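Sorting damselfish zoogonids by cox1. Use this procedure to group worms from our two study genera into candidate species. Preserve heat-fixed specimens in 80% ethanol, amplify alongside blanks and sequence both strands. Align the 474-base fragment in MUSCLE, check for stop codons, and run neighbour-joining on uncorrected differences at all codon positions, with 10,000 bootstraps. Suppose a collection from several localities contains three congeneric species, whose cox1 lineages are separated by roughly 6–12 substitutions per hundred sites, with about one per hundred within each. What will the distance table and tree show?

Let's imagine we end up with the wrong number of species, despite clean blanks, agreeing strands and open reading frames. None of those checks tells us whether observed differences fairly represent evolutionary distance, so we look there first.

Repeated substitutions could hide change, especially at third positions. With changes spread evenly, 6 and 12 substitutions per hundred sites would appear as about 5.8% and 11.1% differences. Concentrating them at third positions and favouring transitions takes us down to roughly 5% and 9–10%, while the 1% within species barely moves. To merge species, we would need to erase around four fifths of the change between the closest pair, and these lineages are far too shallow for that.

Could unequal base composition pull unrelated worms together? Flatworm mitochondrial DNA is AT-rich, but a shared bias does little harm, and congeners this close have had little room to diverge in composition. Across 474 bases, we expect about five differences within species against roughly 25–50 between them. Convergence would have to overwhelm some twenty extra differences to misplace an individual. It might disturb a short branch joining species or the deeper relationship between genera, but it is very unlikely to alter cluster membership.

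So we should see a distance table with a clear gap: about 1% within species and roughly 5–11% between them, slightly below the true substitution distances. The tree should show three tight clusters on distinctly longer stems, each with high bootstrap support, probably near 100%, and any locality structure confined to shallow branches within them. The branching order among species may be less certain, but we don't need it for sorting. With the flatworm mitochondrial code used for the stop-codon check, the procedure should recover the three candidate species as written.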